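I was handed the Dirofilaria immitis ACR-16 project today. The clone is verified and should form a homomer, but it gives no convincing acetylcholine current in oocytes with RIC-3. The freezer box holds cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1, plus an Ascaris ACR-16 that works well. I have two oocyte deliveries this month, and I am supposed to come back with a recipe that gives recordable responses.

I am tempted to inject the whole box, but a blank would tell me very little. Helpers that each rescue a receptor can lose that effect together, even supposed partners like NRA-2 and NRA-4. An incomplete, overexpressed set might disturb assembly, or the extra RNA might compete for translation. Either way, I could discard the very protein I need.

So I will add them singly. My baseline is receptor plus RIC-3, and my positive control is the Ascaris receptor with RIC-3. Most oocytes go to three groups: baseline plus NRA-2, baseline plus NRA-4, and baseline plus EMC-6. NRA-2 has the best support. The other four helpers are poorer prospects and can wait.

I will inject 12.5 ng of each cRNA in 50 nL and record 12 to 15 oocytes per group with 100 µM acetylcholine. Success may mean only tens of nanoamperes, with plenty of scatter. I must compare groups on the same day and continue to at least day three, since day two may show only half as much current.

The second delivery is for confirming the winner. That matters because this approach rests mainly on one receptor, and the ranking of helpers is uncertain. After that I can add further proteins individually, keeping a combination only if it beats the best single addition. If all the singles fail, I will try pairs. Matching total RNA with an unrelated cRNA will help me separate interference from overload.

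If the currents are still too small for concentration-response curves, I will swap in the large intracellular loop from the Ascaris receptor and repeat the screen. I will also build the reciprocal chimera and compare it with the Ascaris parent. A swap can preserve the broad agonist profile while shifting EC50 values and Hill slopes about twofold and altering the relative DMPP response, so I will label that pharmacology approximate.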